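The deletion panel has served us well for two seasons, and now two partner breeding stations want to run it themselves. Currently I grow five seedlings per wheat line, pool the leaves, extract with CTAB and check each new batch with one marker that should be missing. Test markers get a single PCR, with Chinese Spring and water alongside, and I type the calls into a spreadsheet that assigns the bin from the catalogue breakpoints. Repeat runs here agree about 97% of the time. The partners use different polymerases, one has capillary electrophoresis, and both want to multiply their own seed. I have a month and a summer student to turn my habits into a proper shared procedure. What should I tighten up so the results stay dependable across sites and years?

Tighten seed identity first, since repeat PCRs can agree perfectly on the wrong stock.

1. Distribute one verified seed lot and keep a reserve. Bag heads, track generations and test each multiplication parent individually.
2. Verify lines with markers on both sides of each breakpoint, plus several spread towards the tip, since one can miss retained fragments.
3. Multiplex an internal control so that failed reactions cannot become deletions. Include Chinese Spring, water and the relevant nullisomic-tetrasomic.
4. Duplicate bin-defining absences and repeat disagreements from fresh DNA.
5. Have each site optimise its polymerase and fix scoring thresholds, especially for faint capillary peaks, then pass a blinded DNA set annually.
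6. Archive raw results and make the spreadsheet flag uncertain calls and patterns contradicting breakpoint order. Stop using a line as a boundary if several markers reproducibly break that order. If you use 1AL6, which can retain distal markers, assign bins from 1AL1 and 1AL3 instead.

Have the student verify stocks first, then trial the written procedure unaided.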